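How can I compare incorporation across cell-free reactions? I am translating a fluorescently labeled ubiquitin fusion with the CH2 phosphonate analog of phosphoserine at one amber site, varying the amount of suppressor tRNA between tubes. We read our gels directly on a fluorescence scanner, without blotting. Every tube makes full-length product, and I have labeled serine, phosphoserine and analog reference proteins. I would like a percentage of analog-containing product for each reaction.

Most people would try a Phos-tag gel, run it until phosphoserine clears serine, and look between them, reasoning from the phosphonate's higher pKa. However, the analog can trail far behind both, and that much electrophoresis can blur its band. Pick the briefest run that leaves your analog reference sharp and well separated, even though the other references still overlap. Scan the entire resolving gel and divide the matching high band's fluorescence by the sum of the high and low bands. Check that omitting the analog removes it. Spacing is not established across proteins, so trust your references.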